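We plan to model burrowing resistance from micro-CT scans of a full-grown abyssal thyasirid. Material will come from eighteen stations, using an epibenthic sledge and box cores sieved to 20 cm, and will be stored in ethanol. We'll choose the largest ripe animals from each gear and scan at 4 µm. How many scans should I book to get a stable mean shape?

The number depends on what your replicates can represent, and yours all come through collecting methods with overlapping blind spots. When sources omit the same thing, they match each other nicely, and replication narrows the error bars around a biased answer. Bacterial genomicists meet this when a plasmid present in the raw reads is missing from both the assembled sequence and the assembly graph. One simplification process made both, so the second absence confirms little.

Your sledge skims, and your cores take small, shallow patches. Both may miss large thyasirids, possibly because these burrow deeper or are rare or clustered. Small shells can be less angular, with a weaker posterior sulcus, so you could end up modelling a young form very precisely.

Even hundreds of small, ripe specimens don't establish full-grown shape, since growth can continue after maturity. Before booking, borrow material from regional trawls that brought up plenty of sediment, and link any larger shells to yours by prodissoconch (larval shell) size and sculpture, or DNA. Use the first session for a growth series, and plot proportions against length. If they level off and the trawls hold nothing bigger, calculate replication from the variance among shells on that plateau. If they're still changing, or no such trawls exist, label the model with the lengths scanned and call full-grown form unconfirmed.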